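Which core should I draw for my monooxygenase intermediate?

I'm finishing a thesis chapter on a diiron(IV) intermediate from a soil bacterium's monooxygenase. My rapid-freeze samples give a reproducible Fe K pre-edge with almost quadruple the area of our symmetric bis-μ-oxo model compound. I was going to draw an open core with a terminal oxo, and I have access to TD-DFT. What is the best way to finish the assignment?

The usual first move is to calculate an open model's area and declare a match. Unfortunately, a closed core with uneven bridges can match too, because distortion alone can boost its calculated area around fourfold. Evidence for that size is slim, so try such a model in your protein.

What you really need is EXAFS and Mössbauer data. Draw it open if Fe–Fe is roughly 3.2 Å or longer and the irons look alike. A distance around 2.8–3.0 Å points to closed. One narrow doublet argues against the distorted closed option, but two wouldn't prove it.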